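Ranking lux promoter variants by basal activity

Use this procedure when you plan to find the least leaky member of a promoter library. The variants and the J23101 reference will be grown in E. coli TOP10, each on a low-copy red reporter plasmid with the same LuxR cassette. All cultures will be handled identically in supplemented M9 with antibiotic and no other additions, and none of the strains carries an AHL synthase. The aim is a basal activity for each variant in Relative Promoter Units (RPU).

Identical handling causes trouble when the reference has both LuxR and its inducer, AHL. Together they repress J23101, by about three quarters at 20 μM and less at ordinary doses, which inflates RPU. Here no AHL is added and the cells cannot make it. The repression cannot occur, so use the fully matched reference as usual.

1. Confirm that the constructs share their backbone, reporter, ribosome binding site and promoter-reporter junction. Differences in these parts could be mistaken for differences in promoter strength.
2. Keep the LuxR cassette in the reference, and compare test and reference output with and without it. The cassette matters little on a low-copy plasmid, and any proportional loss cancels when both constructs carry it.
3. Grow replicate cultures of the variants and reference on one plate, from the same batch of medium. Shared conditions keep variation between runs out of the ranking.
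4. Include medium blanks and cells without a reporter. Basal signals can be faint, so a small background error can change the order of the tightest variants.
5. Read fluorescence F and optical density OD at regular intervals, and subtract their backgrounds. A time course measures current production, whereas a single reading includes protein carried over from the starter culture.
6. Calculate S = (dF/dt)/OD and average it over exponential growth. This gives a production rate that allows for the amount of cells in each well.
7. Calculate RPU = S(variant)/S(reference). The ratio puts arbitrary instrument readings on a shared scale.
8. Record that the reference contained LuxR and no AHL, so that later users know what the values are relative to.

Rank the variants on these values without further correction, and take the one with the lowest RPU as the least leaky.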